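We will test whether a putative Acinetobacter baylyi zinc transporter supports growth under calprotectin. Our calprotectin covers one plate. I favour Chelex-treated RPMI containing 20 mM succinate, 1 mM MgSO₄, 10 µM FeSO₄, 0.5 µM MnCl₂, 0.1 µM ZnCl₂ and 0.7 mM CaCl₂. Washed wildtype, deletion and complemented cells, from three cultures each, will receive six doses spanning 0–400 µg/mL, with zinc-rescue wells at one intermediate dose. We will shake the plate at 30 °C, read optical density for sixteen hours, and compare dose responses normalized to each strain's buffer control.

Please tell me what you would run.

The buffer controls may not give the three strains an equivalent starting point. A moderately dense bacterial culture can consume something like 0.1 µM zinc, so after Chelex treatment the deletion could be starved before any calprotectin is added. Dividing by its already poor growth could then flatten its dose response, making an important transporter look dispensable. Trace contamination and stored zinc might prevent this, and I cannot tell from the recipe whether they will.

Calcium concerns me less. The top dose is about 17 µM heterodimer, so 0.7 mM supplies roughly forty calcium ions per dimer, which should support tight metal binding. Calprotectin also binds manganese, so what will limit the wildtype once the protein is added? Each dimer can hold one manganese ion, meaning that about 12 µg/mL could take up the entire 0.5 µM. A working zinc transporter cannot relieve manganese starvation. All three strains might therefore decline together, leaving little defect for complementation or zinc to reverse. Manganese in excess of the top dose's capacity should remove that risk, while the protein's second site continues to withhold zinc.

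I would run the whole plate with 25 µM MnCl₂ and 0.1 µM ZnCl₂, keeping your doses, replicates and rescue wells. First, grow the three strains in that medium without calprotectin to check that they tolerate the manganese, adding minimal extra zinc only if the deletion cannot grow. Results with such media vary between laboratories, so also check the raw wildtype curves before normalizing. A deletion that falls behind a growing wildtype, and recovers with complementation and zinc, would support a role in zinc uptake.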